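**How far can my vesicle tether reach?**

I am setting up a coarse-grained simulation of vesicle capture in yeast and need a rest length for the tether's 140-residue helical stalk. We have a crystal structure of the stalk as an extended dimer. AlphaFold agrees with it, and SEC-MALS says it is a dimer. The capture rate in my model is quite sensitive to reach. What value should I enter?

Most people would measure the crystal or multiply 140 by 1.5 Å to get 210 Å, but that could nearly double the true reach. Your chains might form two hairpins bundled into four helices, which MALS would still call a dimer. AlphaFold offers limited reassurance, because rival packings differ little in energy and it can make the same choice as the lattice.

Send the wild-type stalk for SEC-SAXS, which records small-angle X-ray scattering as the protein leaves a sizing column. Use a concentration at which dimers dominate. The distance distribution, P(r), ends at the particle's length. The linear slope of ln[qI(q)] versus q² equals −Rc²/2, giving the cross-sectional radius, provided qRc stays below about 1.3.

If you find roughly 210 Å and an Rc of 8–9 Å, keep your rod. Something nearer 105 Å and 10–14 Å points to hairpins. Fit both complete models to the full profile, then take the distance between attachment points from the supported one.

Nobody knows how common this discrepancy is. While you wait, simulate both lengths and call the rates provisional.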